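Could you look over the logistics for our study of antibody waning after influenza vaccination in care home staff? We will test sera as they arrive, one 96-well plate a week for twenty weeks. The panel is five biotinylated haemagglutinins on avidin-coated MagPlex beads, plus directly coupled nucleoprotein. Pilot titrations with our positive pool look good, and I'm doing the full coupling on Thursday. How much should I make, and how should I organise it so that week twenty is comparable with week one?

Freeze the beads at −80°C on Thursday, in single-plate aliquots, as soon as they are loaded and blocked. Refrigerated stock can gain or lose signal over weeks, especially with biotinylated antigens. That would distort your waning estimates differently for each protein, defeating any plate-wide normalisation.

Use PBS (pH 7.4) with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide, without glycerol. For each region, fill 24 light-protected tubes, including spares, with 60,000 beads apiece. That provides 500 per well plus 25% excess.

Leave one tube per region in the fridge. On Friday, compare these with a thawed set by titrating your positive pool in triplicate. Look for matching curves for all six antigens and a between-condition CV (100 × SD / mean) generally below 10%. Switch any failing antigen to small, fresh couplings.

Each week, thaw, resuspend and pool one set, and never refreeze it. Twenty weeks is inside the six-month working limit, but that figure rests on one laboratory's experience. Include freshly thawed control serum on every plate, plot each antigen's linear-range signal and investigate gains as well as losses.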